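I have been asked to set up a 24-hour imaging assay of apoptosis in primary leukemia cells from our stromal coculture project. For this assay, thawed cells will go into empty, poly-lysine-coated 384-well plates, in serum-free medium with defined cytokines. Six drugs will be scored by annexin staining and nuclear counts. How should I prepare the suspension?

Patient cells, no serum and automated counting make a familiar combination. When these cells are added in fresh medium to a stromal monolayer, the layer sometimes peels into mixed clumps that defeat segmentation. The reason isn't known, though suspending them in medium kept on stroma for three days helps.

But that failure needs a sheet of cells to peel. My wells will start empty, with only a polymer coating, so conditioned medium has no layer to protect.

I'll wash the thawed cells, count the viable ones and resuspend them in fresh medium with the specified cytokines. Then I'll dispense at a density that keeps nuclei separate, let them settle, and dose.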